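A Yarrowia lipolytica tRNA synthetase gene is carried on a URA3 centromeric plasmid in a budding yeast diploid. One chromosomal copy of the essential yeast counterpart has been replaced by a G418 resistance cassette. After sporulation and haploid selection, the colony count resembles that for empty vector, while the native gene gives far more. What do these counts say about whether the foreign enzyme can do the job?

Declaring failure could discard real rescue. Plate counts sum background and rescued colonies, so weak rescue can vanish while strong rescue shows. Perhaps a third of working genes are missed, even native ones.

A tetrad, however, contains exactly two wild-type spores, so any third survivor should carry the deletion. Therefore, dissect every plating negative nonselectively, with both controls, until about fifteen wild-type spores carry plasmid. After a week, recurring G418-resistant, Ura+, 5-FOA-sensitive colonies demonstrate rescue, however small.

Evidence is thin and mixed across labs, so compare both assays yourself.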